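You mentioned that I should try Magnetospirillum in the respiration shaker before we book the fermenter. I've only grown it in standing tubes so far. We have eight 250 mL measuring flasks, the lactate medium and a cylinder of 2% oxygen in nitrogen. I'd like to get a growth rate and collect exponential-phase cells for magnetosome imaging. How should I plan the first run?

Use the first run to find an oxygen supply that gives both exponential growth and magnetic cells. Medium under 2% oxygen is near the upper limit for magnetite formation, so cells may only become strongly magnetic once their respiration draws the oxygen down. These starting settings assume MSR-1 or AMB-1.

1. Passage the culture twice, ideally with gentle shaking under the 2% mix, and check that it is motile and magnetic. Make sure the medium contains 50 to 100 µM ferric citrate.
2. Check that the sensors read reliably at 2%, and leak test with medium alone, since a little air will distort the signal. Eight flasks at 10 mL/min each need about 350 L of gas for three days.
3. Set up four flasks with 25 mL and four with 50 mL, at 28 to 30 °C and about 120 rpm. Equilibrate with humidified gas for an hour, then inoculate to an OD565 of about 0.02.
4. Leave two flasks per volume undisturbed for 48 to 72 hours. Sample the other two every three to four hours during growth for OD and magnetic response, reflushing afterwards.
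5. Take the growth rate from the slope of the natural log of oxygen transfer rate against time, using only the straight part. At 2%, the curve may round off for hours before the plateau, probably in part because headspace oxygen falls as demand grows. Including that shoulder underestimates the rate. If oxygen supply causes the bend, the 50 mL flasks should bend earlier and plateau lower. Check the rate against OD, and rely on OD if the signal is weak or they disagree, since nitrate respiration is invisible to the sensor.
6. Collect 2 to 5 mL while the log plot is still straight, as it first bends, and a few hours later. Count only the first sample as exponential, and label the others as probably oxygen limited even if respiration is still rising. Fix promptly in 2% glutaraldehyde, rinse, and image unstained on carbon-coated grids.

Before making grids, turn a magnet beside the microscope and check that live cells swing with it. If they grow but respond poorly, or lag badly, slow the shaking or dilute the gas to 0.5 to 1% oxygen with nitrogen. If the curve bends too early to fit a rate, shake faster.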